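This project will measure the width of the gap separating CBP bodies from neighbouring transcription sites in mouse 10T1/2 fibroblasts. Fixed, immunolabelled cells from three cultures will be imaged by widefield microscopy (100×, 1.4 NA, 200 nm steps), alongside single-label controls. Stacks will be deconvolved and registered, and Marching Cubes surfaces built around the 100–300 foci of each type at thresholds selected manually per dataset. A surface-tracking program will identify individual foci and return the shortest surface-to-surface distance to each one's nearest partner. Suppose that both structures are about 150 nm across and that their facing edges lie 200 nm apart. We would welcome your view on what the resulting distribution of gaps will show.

The distribution will not recover the 200 nm gap. It will be broad and shifted towards smaller values, probably with many pairs scored as touching, and its position will vary with the threshold chosen for each dataset.

Two 150 nm structures with a 200 nm gap have centres 350 nm apart. This microscope blurs each to roughly 250 to 300 nm across and 600 nm or more in depth. Deconvolution narrows those images but does not restore the true edges. If the surfaces end up roughly 200 to 300 nm wide, a pair lying side by side will show a gap of about 50 to 150 nm. A pair lying along the optical axis will usually overlap, since each surface is longer than the 350 nm separation. Identical true gaps will thus give different readings purely through orientation.

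Manual thresholding would matter little for distances between centres, because a roughly symmetrical spot grows or shrinks around the same point. Here, however, the measurement is taken from the outline itself. Lowering the threshold from 50% to 25% of peak intensity widens a Gaussian spot by about 40%, from 250 to 350 nm for example, which is enough to erase a 100 nm apparent gap. Brighter foci will also appear larger at any fixed threshold. A high threshold could yield 200 nm for some pairs, but only by coincidence. Registration and single-label controls do not correct any of this.

The project should instead report distances between intensity-weighted centres, which can be located to within tens of nanometres in separate, registered channels and should cluster near 350 nm. If the gap itself is essential, it needs a method that resolves the edges, such as 3D STED or single-molecule localisation microscopy.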